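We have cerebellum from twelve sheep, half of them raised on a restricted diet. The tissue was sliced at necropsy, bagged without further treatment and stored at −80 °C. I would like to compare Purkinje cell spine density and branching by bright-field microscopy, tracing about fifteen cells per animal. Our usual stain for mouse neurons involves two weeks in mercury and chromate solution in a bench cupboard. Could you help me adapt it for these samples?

The change that matters most is to run the Golgi-Cox impregnation in ice water. Unfixed brain digests itself after thawing, probably faster than warm stain can penetrate. Your cupboard could leave you roughly a quarter as many neurons, with far fewer spines.

Chill a solution containing 1% each of mercuric chloride, potassium dichromate and potassium chromate, observing mercury and chromate precautions. Thaw each slice only enough to cut it to 3 mm, and immerse it at once. Keep the sealed jars in a dark ice-water bath, topping up the ice. Replace the solution with chilled stock on days 1, 8, 15, 22 and 28. On day 30, move the tissue to 30% sucrose for three days, then cryosection at 100 µm.

Do not stop at two weeks, because cold spines and branches fill later than cell bodies. Expect somewhat shorter visible dendrites.

This advice rests on limited experience with human tissue. Check it first by staining neighbouring pieces from one sheep cold and at room temperature, comparing somata, spines and branching.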